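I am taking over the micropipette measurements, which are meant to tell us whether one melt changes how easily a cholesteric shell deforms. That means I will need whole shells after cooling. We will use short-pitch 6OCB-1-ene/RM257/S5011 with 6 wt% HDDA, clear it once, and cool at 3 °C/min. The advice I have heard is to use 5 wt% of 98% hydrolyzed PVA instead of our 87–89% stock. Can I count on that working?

Yes, protection is established for this mixture, concentration and single return from clearing. With our stock grade, the shells burst within seconds of turning cholesteric again, leaving me nothing to aspirate. With 98% or 99+% hydrolyzed PVA, they stay whole. I won't get their original appearance back, since the color returns with an irregular texture, and I give up most or all focal conic formation near clearing. My comparison needs neither. I'll dissolve the 98% grade (13–23 kg/mol) in hot water and use 5 wt% inside and outside both the melted shells and their controls.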